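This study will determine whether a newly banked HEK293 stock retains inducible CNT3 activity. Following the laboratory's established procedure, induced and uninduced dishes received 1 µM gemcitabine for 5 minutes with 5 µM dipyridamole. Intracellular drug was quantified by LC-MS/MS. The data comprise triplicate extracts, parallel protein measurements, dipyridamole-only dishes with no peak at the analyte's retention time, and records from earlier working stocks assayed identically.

The primary outcome will be the induced/uninduced ratio under dipyridamole, as in the established procedure.

We considered whether the inhibitor could inflate the denominator. This can occur when mass spectrometry measures a nucleoside that cells already contain, such as unlabelled uridine, possibly because blocking equilibrative transporters prevents its escape. Here the analyte is gemcitabine, which cells do not make, and the inhibitor-only dishes show no signal. There is no endogenous pool to retain, so the analysis will proceed without further inhibitor conditions.

Each extract's gemcitabine content will be divided by 5 minutes and by the corresponding protein mass. The mean induced rate will be divided by the mean uninduced rate, and individual values will be displayed alongside the ratio. No blank correction is needed.

The stock will pass if its ratio meets the threshold set beforehand from our earlier working stocks. Provided that 5 minutes lies within the linear uptake period, clearance will be reported as a secondary outcome, calculated as (induced rate − uninduced rate)/1 µM.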